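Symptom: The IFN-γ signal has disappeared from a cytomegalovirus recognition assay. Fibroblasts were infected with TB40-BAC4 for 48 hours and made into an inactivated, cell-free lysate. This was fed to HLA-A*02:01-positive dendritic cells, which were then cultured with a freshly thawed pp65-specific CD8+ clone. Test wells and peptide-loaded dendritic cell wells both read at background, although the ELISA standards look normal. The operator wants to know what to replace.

Likely cause: The T cells or dendritic cells are in poor condition.

Viral evasion deserves suspicion when infected fibroblasts are themselves the targets. HLA-A*02:01-restricted pp65 cells first added at 48 hours can miss TB40-BAC4, despite IFN-γ pretreatment and its lack of US2, US3 and US6. US11 probably suffices without the heavy pp65 load that makes AD169 a misleading guide. That outcome is not consistent across labs, and engineered cells in continuous co-culture can respond, so direct assays need their own pilot of timing, dose and effectors.

Here, the presenting cells received inactivated lysate and make no US11. Even the peptide control has failed. Ordinary troubleshooting applies.

Action: Check the viability of both cell types, and rest the clone overnight. Stimulate an aliquot with PMA and ionomycin, and thaw another vial if it releases no IFN-γ. If it does respond, test fresh peptide on cells known to carry HLA-A*02:01, then on the dendritic cells, to locate the fault. Repeat the lysate assay once the peptide control works.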